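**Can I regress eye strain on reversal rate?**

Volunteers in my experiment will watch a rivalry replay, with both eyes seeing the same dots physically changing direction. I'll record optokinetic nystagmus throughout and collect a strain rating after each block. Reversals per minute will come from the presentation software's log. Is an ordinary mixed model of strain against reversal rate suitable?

Yes. Rates need an agreement check when they are inferred from eye movements, because at least one nystagmus detector overcounts at slow rates and undercounts at fast ones. That could distort a regression slope.

Your predictor comes from the presentation log, so it is known exactly. Recording the eyes at the same time doesn't put any detector error into it, and there is nothing to calibrate. Divide each block's logged reversals by its duration and fit your mixed model, accounting for repeated ratings from each volunteer as usual.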